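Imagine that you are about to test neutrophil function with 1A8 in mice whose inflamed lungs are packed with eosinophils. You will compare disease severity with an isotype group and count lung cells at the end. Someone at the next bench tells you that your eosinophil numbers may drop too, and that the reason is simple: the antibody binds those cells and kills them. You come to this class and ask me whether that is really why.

That explanation is possible, but it isn't settled. In mice vaccinated with RSV G protein plus alum and then challenged, many eosinophils stain for Ly6G, and that subset disappears after 1A8. The antibody might remove them directly. Or losing neutrophils might reduce their recruitment, which would make the fall an indirect neutrophil function. Neither route has been isolated.

You can act without knowing. Count eosinophils per lung after 1A8 and isotype, using CD11b, Siglec-F, low CD11c and high side scatter. Leave Ly6G out of your gates, or you may throw away the cells you're looking for. If the counts hold, interpret as usual.

If they drop, showing that neutrophils are gone won't tell you which cell mattered. Add anti-CCR3 with its own isotype control, and verify that it spares neutrophils while removing eosinophils at least as well as 1A8. Should both antibodies shift disease the same way, try 1A8 against isotype in mice without eosinophils first. Should only 1A8 shift it, you have support for a neutrophil contribution.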